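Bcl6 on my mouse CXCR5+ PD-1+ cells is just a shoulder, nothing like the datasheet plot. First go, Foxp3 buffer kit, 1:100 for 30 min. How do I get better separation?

Stain longer, ideally overnight at 4°C in the kit's permeabilization buffer, and try 1:25, 1:50 and 1:100. Your kit is suitable, but 30 minutes is often too short. Use clone K112-91 in PE or Alexa Fluor 647 if you can, block with 2% normal serum, and wash twice afterward.

That said, a shoulder is normal for the whole CXCR5+ PD-1+ gate, because only germinal center Tfh cells are Bcl6-bright, and datasheets often show germinal center B cells.

Overlay CXCR5hi PD-1hi cells with naive CD44lo CD4 cells, and include Peyer's patches as a positive control. If their Fas+ GL7+ B cells are dim too, try fresh fixative, then another antibody vial. If they separate well, the stain works, and you can report Bcl6 median fluorescence relative to naive cells. Before germinal centers form, even CXCR5hi PD-1hi cells may give only a shoulder. This varies by model, so if you harvested early, compare with about day 14.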